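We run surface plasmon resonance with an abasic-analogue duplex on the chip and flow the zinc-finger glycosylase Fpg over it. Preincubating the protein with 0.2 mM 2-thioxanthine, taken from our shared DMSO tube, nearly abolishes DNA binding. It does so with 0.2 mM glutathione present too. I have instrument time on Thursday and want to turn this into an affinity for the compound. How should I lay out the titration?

Hold the titration, because you may be measuring zinc-finger oxidation. DMSO stocks of 2-thioxanthine can accumulate a reactive disulfide, against which equimolar glutathione protects poorly.

Check the tube by LC-MS. On Thursday, compare that stock, fresh DMSO-free compound, and stock plus 1 mM TCEP, each with matched blanks. Separately, measure zinc release rates under those conditions with the indicator PAR at 500 nm, without EDTA. If only the untreated stock frees zinc and abolishes binding, confirm oxidation by non-reducing mass spectrometry and do not report an affinity.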